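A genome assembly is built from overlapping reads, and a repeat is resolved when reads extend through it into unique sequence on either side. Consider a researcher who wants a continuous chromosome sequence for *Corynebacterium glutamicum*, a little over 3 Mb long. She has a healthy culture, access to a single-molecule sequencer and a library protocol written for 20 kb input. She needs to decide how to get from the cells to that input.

A read cannot cover more genome than its source molecule contains, so extraction sets a ceiling on useful length. Force sufficient to crack these cells also breaks their DNA, potentially to 2–8 kb. We therefore need chemical lysis. Yet the envelope can withstand prolonged detergent exposure, so the detergents need help.

Digesting envelope proteins could plausibly provide it. Judged by its advertised target, Zymolyase is irrelevant, because this wall contains no yeast β-1,3-glucan. Judged by its contents, it is a candidate, because commercial preparations supply protease too. Purified glucanase would lack that contribution. This reasoning gives the outline, while the amounts are empirical.

1. We need plenty of genomes, so we centrifuge a saturated 25 ml overnight LB culture for 5 minutes at 4,000 × g.
2. We need enzyme and detergents acting together, so we resuspend in 2 ml containing 30 units of Zymolyase 100T, 2% (w/v) SDS and 2% (v/v) each of Tween-80 and Triton X-100. The same solution carries 5 mM DTT to reduce disulfides, 2 mM EDTA to restrain nucleases, 1 mg/ml RNase A to digest RNA, and 250 mM NaCl.
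3. We aim to favor the protease, so we begin with 30 minutes at 50°C.
4. Lysis takes time, so 3 hours at 37°C follow, with occasional gentle mixing.
5. Cleanup must preserve length, so we use inversion and wide-bore tips throughout phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

The checks follow from the same logic. Long polymers raise viscosity, so a thin lysate with a low fluorometer reading implies poor release. A pulsed-field gel should show about 20 kb, and material smeared below 10 kb implies damage. Because this size is only a ceiling, reads may average much less.

None of this proves the protease's role, and experience extends to just one isolate. Keep every ingredient initially, and test the enzyme's contribution by omitting it from a duplicate tube.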